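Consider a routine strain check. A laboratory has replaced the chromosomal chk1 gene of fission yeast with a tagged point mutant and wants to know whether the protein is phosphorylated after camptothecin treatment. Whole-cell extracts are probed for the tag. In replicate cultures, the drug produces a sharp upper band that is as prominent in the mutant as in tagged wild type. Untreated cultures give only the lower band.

Two bands arise because damage-induced phosphorylation slows some Chk1 molecules in the gel. When very few are modified, as can happen with multicopy mutants, the upper band may be invisible, and a negative call must await immunoprecipitation and phospho-specific blotting. In this strain the induced band is plainly visible and repeatable, so the modified fraction is well within the reach of the assay. The ordinary reading applies. Score the mutant as phosphorylated in response to camptothecin directly from the extract blot, with no enrichment step.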